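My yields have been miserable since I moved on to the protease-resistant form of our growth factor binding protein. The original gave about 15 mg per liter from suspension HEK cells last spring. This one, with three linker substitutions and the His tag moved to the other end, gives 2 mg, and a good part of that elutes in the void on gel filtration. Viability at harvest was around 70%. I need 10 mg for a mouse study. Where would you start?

I'd move the tag back first, since its new position could impair secretion, folding or capture, though the substitutions may also cause aggregation.

1. Blot cells, medium and flow-through with an antibody against the protein. Retention in cells suggests misfolding, while protein in the flow-through calls for buffer exchange before nickel.
2. Compare original and mutant with each tag position in 30 mL cultures. If the original also fails, use fresh cells and DNA.
3. Harvest above 85% viability, usually on day four or five, and try 32°C from the day after transfection.
4. If the mutations are responsible, test single or more polar substitutions, rechecking protease resistance.

If time is tight, about 10 to 15 liters should suffice, provided the purified monomer stays monomeric, binds its growth factor and is low in endotoxin.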